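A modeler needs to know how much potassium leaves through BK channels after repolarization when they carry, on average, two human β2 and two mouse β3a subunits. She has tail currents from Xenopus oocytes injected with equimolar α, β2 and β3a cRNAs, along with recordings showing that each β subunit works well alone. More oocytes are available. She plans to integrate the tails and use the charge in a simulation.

Tail charge depends on incorporated subunits. If injected amounts Q2 and Q3 compete with weights s and 1, the β2 share is p = sQ2/(sQ2 + Q3). Here s is roughly four or more, so equimolar injection gives at least about 80% β2 and little tail, despite β3a's faster inactivation.

Before integrating, hold β2:α near 1:1 and inject 4-, 8-, 12- and 24-fold β3a excesses, keeping stocks and oocyte batch constant. Fit one s across their time courses of inactivation removal by trypsin, comparing mixed and segregated assembly. If mixing holds, integrate tails where Q3/Q2 = s, which gives p = 0.5.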